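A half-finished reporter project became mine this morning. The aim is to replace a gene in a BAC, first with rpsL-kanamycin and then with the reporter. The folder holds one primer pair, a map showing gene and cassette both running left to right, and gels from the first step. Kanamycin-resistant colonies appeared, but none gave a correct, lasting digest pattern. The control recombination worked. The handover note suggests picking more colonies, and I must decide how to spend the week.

More picking will not help if this intermediate cannot be maintained. With the control working, I should turn the cassette around before repeating anything. Having its own promoter and being temporary do not make its direction irrelevant, because the bacteria still have to carry it. The human transthyretin locus calls for this reversal. Evidence from elsewhere is lacking, so I am treating it as a test.

I will keep each primer's 50-base homology arm and trade their 24-base cassette-binding ends. That puts the kanamycin end upstream and the promoter downstream. The internal screening primers must trade flanking partners too, or correct clones will look negative.

Colonies passing PCR at both boundaries go on to digestion and pulsed-field electrophoresis. Because edited and unedited BACs can share a cell, I will move verified DNA into a new streptomycin-resistant host under backbone and kanamycin selection. If the pattern and streptomycin sensitivity survive regrowth, I will restore recombineering and bring in the reporter, facing as the gene did. Retransformation, another digest and sequencing come last.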